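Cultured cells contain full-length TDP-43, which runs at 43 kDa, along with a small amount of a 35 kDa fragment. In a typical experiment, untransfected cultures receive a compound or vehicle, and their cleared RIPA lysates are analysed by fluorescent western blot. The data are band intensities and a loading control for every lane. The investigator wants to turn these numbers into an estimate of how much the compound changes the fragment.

Begin with Abcam ab57105, for a reason that follows from how a band's intensity arises. Write the reading as

I = sA + B + e,

where A is protein amount, s is the antibody's sensitivity for that species, B is background and e is noise. After background subtraction, the treated-to-vehicle ratio tracks abundance only if sA comfortably exceeds the noise in both lanes.

For the basal fragment, A is small, so s decides the outcome. Neither a bright 43 kDa band nor an overlapping immunogen establishes that sensitivity. Proteintech 10782-2-AP offers both, yet can miss the fragment. You then compare noise with noise, and a decline exceeding half, as GSK3 inhibition can produce, goes unseen. Longer exposure raises background too.

Therefore, require a vehicle band that would stay measurable below half its strength. From unsaturated, background-corrected signals, compute fragment/loading control, fragment/full-length and full-length/loading control, dividing each by its vehicle value.

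The antibody difference is unexplained and inconsistent across laboratories, so test both on your own lysate.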